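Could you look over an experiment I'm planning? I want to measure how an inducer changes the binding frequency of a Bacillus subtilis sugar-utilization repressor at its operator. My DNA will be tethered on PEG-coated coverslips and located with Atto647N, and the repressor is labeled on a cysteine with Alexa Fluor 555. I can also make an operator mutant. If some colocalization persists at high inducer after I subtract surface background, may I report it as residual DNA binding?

Reporting it straight away could credit the DNA with visits that were really made to Atto647N. A locating dye can attract labeled protein, and those events remain after surface subtraction because they occur only where the DNA is. The apparent example is human TFIID with Atto565-Tris-NTA meeting Atto633-labeled DNA on polystyrene-coated glass. That doesn't establish the same behavior for your reagents, so find out directly.

Make both operator and mutant with an Atto647N primer containing a unique restriction site, and put the anchor on the opposite primer. Tether the mutant in a pair of matched chambers and save the spot positions. Treat one with the enzyme and the other with buffer alone, then rinse both. Add the same repressor preparation, matching concentration and observation time, and compare colocalization at the saved spots.

If cut and uncut DNA look the same, run your inducer series as designed. If the uncut DNA draws clearly more repressor, its labeled end is adding false events. In that case, collect the whole series on DNA that you have mapped, cut and rinsed first.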